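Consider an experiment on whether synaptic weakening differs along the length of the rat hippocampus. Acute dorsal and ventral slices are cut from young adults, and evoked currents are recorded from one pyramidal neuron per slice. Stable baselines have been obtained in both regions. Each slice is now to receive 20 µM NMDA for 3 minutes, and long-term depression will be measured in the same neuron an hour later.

Such measurements come only from neurons that survive induction. With washout alone, some may depolarize irreversibly, probably because NMDA lingers while depolarization relieves magnesium block. Discarding them can favor resistant cells.

End the stimulus by switching immediately to 100 µM APV, an NMDA receptor antagonist, for 5 minutes, then resume normal perfusion. Use artificial cerebrospinal fluid containing 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. Depression still develops, provided APV arrives only as NMDA delivery ends.

The evidence for cell loss is qualitative and comes from mice, so count failures to repolarize in both regions.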